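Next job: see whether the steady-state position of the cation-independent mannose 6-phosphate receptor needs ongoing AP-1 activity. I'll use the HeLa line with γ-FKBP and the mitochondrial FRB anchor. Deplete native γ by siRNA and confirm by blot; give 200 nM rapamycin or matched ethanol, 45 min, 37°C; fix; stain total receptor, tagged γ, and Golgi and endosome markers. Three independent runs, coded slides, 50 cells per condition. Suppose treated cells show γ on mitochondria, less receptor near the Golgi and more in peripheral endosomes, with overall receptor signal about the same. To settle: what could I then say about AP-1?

If this experiment gave a wrong answer despite good knockdown, clear rerouting and normal vehicle cells, the fault would have to lie in something rapamycin does besides removing AP-1. The obvious candidate is mTOR inhibition, which the ethanol control cannot reveal. At 200 nM, mTORC1 will be inhibited within 45 minutes. To explain the result, however, that inhibition would have to move a substantial share of a long-lived receptor from the Golgi region to peripheral endosomes. Its early effects fall mainly on translation and autophagy, and any change in endosome position is likely to be modest and visible with the markers. This is therefore an unlikely explanation, and rapamycin treatment of cells lacking the mitochondrial anchor would test it directly.

A second possibility is that trapping AP-1 drags attached membranes along, displacing receptor mechanically. That would carry receptor to the mitochondria alongside γ. The supposed gain is instead in endosomes, and wholesale tethering of those endosomes would show as overlap with the mitochondrial γ stain. Since AP-1 cycles rapidly through the cytosol, capture of the free complex should dominate.

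Neither route is a persuasive alternative. Both groups share the siRNA and tagged subunit, the treatment leaves little time for adaptation, and the unchanged total signal favours redistribution over degradation.

The result would support the statement that ongoing AP-1 activity is needed to maintain the receptor's steady-state concentration near the Golgi in these cells. Endosomal accumulation fits a role in retrieval from endosomes to the trans-Golgi network, because a block confined to Golgi export should make receptor build up there. Fixed images do not measure transport rates, so they would neither prove that AP-1 directly sorts the receptor into returning carriers nor exclude an additional role in export.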